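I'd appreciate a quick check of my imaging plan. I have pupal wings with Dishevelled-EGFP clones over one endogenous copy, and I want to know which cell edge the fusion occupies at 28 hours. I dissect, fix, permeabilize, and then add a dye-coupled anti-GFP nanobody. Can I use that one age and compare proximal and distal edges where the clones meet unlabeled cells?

Yes, go ahead. Nanobodies can cause trouble when they pull a scaffold from living junctions, which may briefly release partners despite untagged protein and disturb nearby cells. Yours arrives after fixation and simply labels complexes that are already crosslinked, so you need no recovery series or distance profile.

Measure background-subtracted intensity on proximal and distal clone edges, where unlabeled neighbors let you assign the signal to one cell. Keep the imaging settings constant, avoid saturation, and calculate one distal-to-proximal ratio per wing. Include a GFP-negative wing to check background staining.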